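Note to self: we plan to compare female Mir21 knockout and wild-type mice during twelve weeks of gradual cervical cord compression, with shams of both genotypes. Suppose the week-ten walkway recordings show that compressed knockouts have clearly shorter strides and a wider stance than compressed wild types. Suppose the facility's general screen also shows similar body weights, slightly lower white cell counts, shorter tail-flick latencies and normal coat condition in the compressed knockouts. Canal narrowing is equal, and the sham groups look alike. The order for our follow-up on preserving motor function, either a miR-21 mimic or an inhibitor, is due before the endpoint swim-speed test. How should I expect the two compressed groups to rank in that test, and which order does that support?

Start with what the walkway measures. Short strides and a wide stance can reflect weakness or poor balance, but a mouse also walks that way when loading its paws hurts. Equal canal narrowing rules out a harsher compression, and the matching shams argue against an inborn gait difference.

Now look through the screen. Similar weights and normal coats make general illness unlikely and give neither group an obvious buoyancy advantage. Slightly lower white counts say little about the cord. The shorter tail-flick latencies matter more, because these knockouts withdraw from heat sooner. That could simply be a spinal reflex released by worse damage, but it also suggests heightened pain sensitivity, which would explain a guarded gait without any extra motor loss.

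Imagine reducing the load on the paws towards zero, as water nearly does. A deficit caused by painful footfalls should shrink, while real weakness should persist. The walkway ranking therefore need not carry over to the pool.

Could it actually reverse? That depends on what miR-21 does over time. After a brief injury, its support for cell survival might dominate. Over twelve weeks of compression, sustained miR-21 could instead maintain microglial activation and scarring, gradually damaging motor pathways. Removing it could then spare movement even while sensory circuits become more excitable. Two further weeks are unlikely to change that balance, since the injury is already chronic.

I expect the compressed knockouts to swim faster than the compressed wild types, so order the inhibitor. My confidence is moderate, about two chances in three, because both the pain explanation and the motor benefit are inferences, and partial inhibition may not reproduce lifelong deletion. As one precaution, measure paw sensitivity in the follow-up, since the inhibitor could preserve movement while worsening pain.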